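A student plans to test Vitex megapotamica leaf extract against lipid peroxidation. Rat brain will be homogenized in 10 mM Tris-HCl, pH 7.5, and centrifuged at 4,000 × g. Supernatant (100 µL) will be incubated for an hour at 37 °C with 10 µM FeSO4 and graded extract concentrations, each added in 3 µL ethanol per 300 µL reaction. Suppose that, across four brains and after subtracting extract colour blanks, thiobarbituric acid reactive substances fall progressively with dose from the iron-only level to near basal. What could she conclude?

The solvent deserves a look first, since 1% ethanol is roughly 170 mM and scavenges hydroxyl radicals. However, every dose receives the same amount, so ethanol cannot explain a progressive fall, and the lowest doses sitting at the iron-only level suggest it does little by itself. Iron-driven peroxidation also proceeds largely through lipid radicals, which ethanol intercepts poorly.

Assay interference is another possibility. Extract colour is already subtracted, and any extra colour from plant sugars reacting with thiobarbituric acid would tend to hide protection. To mimic it, the extract would have to suppress most of the colour formation despite a large excess of reagent. That is unlikely, and she can check it by adding extract after the incubation.

Finally, leaf polyphenols could bind much of the 10 µM iron. That is quite plausible, but it would still be real inhibition of peroxidation, so it only limits what she can say about mechanism.

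She could conclude that the extract inhibits iron-induced lipid peroxidation in rat brain supernatant in vitro, in a concentration-dependent way and almost completely at the highest dose, as measured by TBARS. The result would not distinguish iron chelation from radical scavenging or establish protection in a living brain.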